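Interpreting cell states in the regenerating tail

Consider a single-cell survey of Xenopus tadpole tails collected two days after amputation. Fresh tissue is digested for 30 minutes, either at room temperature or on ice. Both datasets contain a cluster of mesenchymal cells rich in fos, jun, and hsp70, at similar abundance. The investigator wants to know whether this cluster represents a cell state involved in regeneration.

Such counts arise from cells that remain alive, and able to transcribe, throughout digestion. Cooling reduces their activity but can leave a heat shock response and provoke a separate response to cold. A cluster found under both conditions may therefore have been created twice. Few systems have been examined for the cold effect, so its size must be measured locally. Immediately homogenized tails are a better baseline, although their cell composition differs. The direct test is to mark RNA made during preparation.

1. Supplement the dissociation buffers with 10 mM 4-thiouridine for about 30 minutes, away from light. This high dose suits only brief exposures. Replicate both protocols.
2. Run unlabeled digests to establish background conversions, and adjust the dose if labeling alters expression.
3. Where feasible, label intact tadpoles for the same period, then homogenize their tails at once. This control separates induction from ordinary rapid turnover, although injecting the label can itself cause stress.
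4. Alkylate extracted RNA with 10 mM iodoacetamide in 50% DMSO and 50 mM sodium phosphate for 15 minutes at 50°C. Fix single cells in 80% methanol and treat with 10 mM iodoacetamide overnight at room temperature. Quench with DTT before making libraries.
5. Count T-to-C conversions at base quality 20 or higher. Genetic variants mimic label, so in bulk data mask sites with over 25% mismatches or fewer than ten reads.
6. Calculate each gene's rate as conversions divided by reference T bases sequenced. Flag rates at least five standard deviations above the mean across genes. Flagged genes with low rates in both controls are likely induced by preparation.
7. Remove single-cell molecules carrying two or more conversions, rebuild the counts, and recluster with identical settings. Repeat at other thresholds.

If the cluster merges with its neighbors, preparation probably produced it. Persistence is weaker evidence, since some new molecules escape labeling. Earlier stress, RNA degradation, and selective cell loss remain unmeasured.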